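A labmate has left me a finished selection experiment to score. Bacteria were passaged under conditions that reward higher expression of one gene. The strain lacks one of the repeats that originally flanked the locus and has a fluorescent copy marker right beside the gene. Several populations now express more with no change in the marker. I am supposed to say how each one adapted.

Above all, I need to count copies of the selected gene itself. Duplications still form without the repeat, and one that leaves out the useless marker is rewarded anyway. From the fluorescence alone, I would mistake it for a promoter mutation.

I'll streak the candidates and choose a high-expressing and an ordinary colony from each, with little growth off selection so that arrays don't shrink. Then comes qPCR against a faraway single-copy locus. Taking gene Ct minus reference Ct, and subtracting the ancestor's value, gives ΔΔCt. At nearly perfect efficiency, dosage is 2^(−ΔΔCt), which I'll judge against the scatter of ancestral replicates.

Those clones also get their promoters sequenced and their expression read without selection. If the background-subtracted fold gain roughly matches the increased dosage, copies explain it. If it is well above, I suspect a mutation too. Where neither dosage nor promoter has changed, I'll withhold a verdict and search upstream and in trans. Final calls need a sequenced junction or the mutation remade in the ancestor.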